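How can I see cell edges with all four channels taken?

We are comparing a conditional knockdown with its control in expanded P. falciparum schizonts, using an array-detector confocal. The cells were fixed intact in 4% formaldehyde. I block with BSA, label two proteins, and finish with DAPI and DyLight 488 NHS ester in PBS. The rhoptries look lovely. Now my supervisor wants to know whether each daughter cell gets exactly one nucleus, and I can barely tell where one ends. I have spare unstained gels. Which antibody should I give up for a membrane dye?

You can probably keep both. Make up the ester in 3% BSA/PBS instead.

Leaving albumin out seems sensible, since it carries competing amines, but plain PBS gives you the protein-density picture, hence those rhoptries. With BSA present during staining, the same dye traces the erythrocyte membrane, each parasite's plasma membrane and the nuclear envelopes. Your earlier block doesn't do this.

After primaries and washing, give a spare gel 10 µg/mL ester in the BSA buffer, along with secondaries and DAPI. Rock it in the dark for 2.5 hours at room temperature. Wash in PBS-Tween three times, 10 minutes each, re-expand in water and image at 0.2–0.3 µm steps.

For counting, compute DAPI minus 488, which helps pull touching nuclei apart. Auto-threshold the result into surfaces and check for fusions, splits and hollowed centres. Match nuclei to daughters by eye, since automated whole-cell segmentation needs its own validation.

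Support for this trick is limited, so run a PBS-stained piece of the same gel alongside and see which has clearer edges.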